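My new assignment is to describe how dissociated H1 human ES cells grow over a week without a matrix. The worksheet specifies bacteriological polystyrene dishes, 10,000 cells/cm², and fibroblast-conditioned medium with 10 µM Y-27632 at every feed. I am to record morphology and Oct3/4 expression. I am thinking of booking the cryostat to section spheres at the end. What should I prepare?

I should prepare to stain cells on the dish. With this medium, density and continuous inhibitor, H1 cells attach to untreated polystyrene and self-renew mostly singly, retaining Oct3/4. Expecting spheres wrongly treats the plastic as nonadhesive and Y-27632 as only a survival aid. It also weakens cell junctions, which likely contributes to the scattering. I will skip the cryostat, photograph the dish floor, maintain 10 µM inhibitor, and passage with trypsin-EDTA on day 3 or 4, reseeding at 10,000 cells/cm² to limit clustering.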